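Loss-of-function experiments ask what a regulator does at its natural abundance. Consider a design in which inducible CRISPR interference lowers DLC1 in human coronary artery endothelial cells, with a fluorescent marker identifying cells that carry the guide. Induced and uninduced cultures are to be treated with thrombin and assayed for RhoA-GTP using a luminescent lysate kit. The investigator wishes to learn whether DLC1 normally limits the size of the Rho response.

Pair the kit with live imaging of identified cells. Lysis destroys information about where Rho was active and which cells contained it. The consequence is clear in human umbilical vein endothelial cells (HUVECs), where overexpressed DLC1 blocks thrombin-induced Rho activation at the basal membrane although a whole-culture pull-down shows efficient activation. Whether endogenous DLC1 in coronary cells gives such a disagreement remains an open question, which running both assays addresses.

First, confirm depletion and introduce dT-2xrGBD, a fluorescent sensor that relocates to active Rho. Keep its expression low, since a binding sensor can compete with natural effectors. Include a non-targeting guide. Re-expressing wild-type DLC1 or GAP-dead R677E near normal levels tests whether any change depends on catalysis.

Next, observe marker-positive cells by total internal reflection fluorescence (TIRF), which excites only a thin layer beside the coverslip. Acquire images 10 seconds apart during a 3-minute baseline and for 12 minutes following thrombin. Repeat with vehicle and with an inert membrane marker.

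For each cell, track the footprint and calculate R = F(2 minutes)/F0, where F is mean sensor intensity and F0 is its baseline average. A larger R after depletion would indicate that DLC1 restrains the basal response. This ratio reveals neither resting activity nor the Rho isoform involved.

Finally, count the marked cells and enrich them if many cells are dim or unmarked. Compare imaging and lysate measurements in matched cultures at an equal delay after thrombin. If the kit detects the change seen by TIRF, it can serve for enriched cultures. If it does not, examine other membranes by confocal microscopy, and describe the change as basal-specific only if their response is unaltered.

For the coronary experiment, collect both measurements from the outset, and adopt TIRF as the main readout if it reveals a change that the kit misses.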